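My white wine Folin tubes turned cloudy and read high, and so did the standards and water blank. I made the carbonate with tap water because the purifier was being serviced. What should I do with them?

Discard them as Folin waste and rerun. Calcium and magnesium in the tap water have almost certainly precipitated, and the haze varies too much between tubes to subtract.

1. Remake the carbonate with bought or borrowed distilled or deionised water, along with anything else made with tap water.
2. Rinse tubes and cuvettes with dilute acid, then purified water, to remove deposits.
3. Run a blank and a middle standard for the full incubation. If both are clear and read normally, repeat the set with fresh wine aliquots.
4. If haze persists, check the Folin and carbonate concentrations, and add carbonate last.

If there's no wine left, spin all the tubes, including standards and blank, and read the clear supernatants, treating those results as provisional.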